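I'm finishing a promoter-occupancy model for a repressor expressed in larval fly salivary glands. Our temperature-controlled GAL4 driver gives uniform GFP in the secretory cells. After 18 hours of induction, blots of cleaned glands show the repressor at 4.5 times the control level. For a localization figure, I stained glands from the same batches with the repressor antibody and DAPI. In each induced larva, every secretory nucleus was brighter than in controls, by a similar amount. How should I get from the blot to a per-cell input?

A hasty correction for nonresponding cells would inflate your input and create a population that your glands do not contain. Your ratio of 4.5 is a reasonable per-cell estimate as it stands.

Such a correction is needed when a protein accumulates in only part of a tissue, so that unchanged cells dilute the responders in the lysate. Uniform GFP would not have excluded that, because it shows only where the driver works. Your localization images do exclude it. You detected the repressor itself, in the batches you blotted, with DAPI to reveal any negative nuclei, and all the secretory cells rose together.

You can therefore follow the ordinary procedure.

1. Confirm that both control and induced bands lie within the linear range of detection. A saturated induced band would make the ratio too small.
2. Subtract local background from each band and normalize it to total protein in its lane, or to a loading control that the temperature shift does not affect.
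3. Calculate the induced-to-control ratio for each independent batch. Take your interval from these biological replicates, since repeated lanes of one lysate reflect only technical variation.
4. Multiply the model's baseline repressor level by 4.5, treating the secretory cells as one population. If the model needs nuclear concentration, check in your existing images that induction leaves the nuclear share of the protein about the same.
5. Run the model at that estimate and at both ends of its interval, and report the resulting range of occupancy.
6. State in the methods that the fold change comes from whole-gland blots and that antibody staining showed a similar rise across secretory cells.

You need no further experiment for this input. If you later change the construct, larval stage or induction time, repeat the staining under those conditions.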